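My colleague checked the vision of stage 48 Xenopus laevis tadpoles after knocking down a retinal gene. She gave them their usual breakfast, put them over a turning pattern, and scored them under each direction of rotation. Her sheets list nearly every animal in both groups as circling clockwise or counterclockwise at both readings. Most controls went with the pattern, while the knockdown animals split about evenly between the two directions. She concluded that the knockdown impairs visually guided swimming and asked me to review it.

The telling detail is that almost every tadpole had a direction recorded. Breakfast causes trouble when it leaves animals too still to score, which drags down the following fraction and is why food is normally withheld for about 24 hours beforehand. Here the scorable fraction is close to one in both groups, so inactivity cannot explain the gap. The knockdown animals were swimming without regard to the pattern, while the controls show that the stimulus worked. Her conclusion stands, and she can analyze the counts as they are.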